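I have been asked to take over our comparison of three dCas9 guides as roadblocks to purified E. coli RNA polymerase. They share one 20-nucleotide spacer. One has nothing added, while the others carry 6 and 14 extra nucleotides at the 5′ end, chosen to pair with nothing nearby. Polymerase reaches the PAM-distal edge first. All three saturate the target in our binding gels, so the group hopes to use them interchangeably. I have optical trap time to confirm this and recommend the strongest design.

Those unpaired nucleotides sit exactly where polymerase arrives. It rezips the DNA bubble and displaces the guide from its 5′ end, and a dangling tail probably helps that peeling start. I therefore expect both extended guides to leak more. Saturated binding gels cannot tell me whether dCas9 survives a collision.

We should leave padding off guides meant to behave alike. For strength, I will add a five- to seven-nucleotide inverted repeat that pairs with the displaced DNA strand, bridging the bubble. That should cut read-through from roughly 40% to 10–20%. The unmodified and tailed guides become its controls.

Evidence for the tail effect is thin and its length dependence is unknown, so I will pilot each tail. At 80% power and two-sided 5% significance, separating 40% from 60% needs about 100 collisions per guide, and from 50% about 390, spread across chambers.

I will stall polymerase, bind dCas9, wash, chase, quench and unzip. Chase time and GreB stay fixed, since GreB itself raises read-through.

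In each chamber I need the starting fractions with both proteins (B), polymerase only (A), dCas9 only (C) and neither (N). Separately, I measure spontaneous loss of polymerase (r) and of dCas9 with each guide (d). After the chase, U is the fraction with polymerase over 60 base pairs upstream of the target, and F is the fraction bare or with polymerase downstream. Then I calculate:

c = 1 − U/[(A + B)(1 − r)]

q = c(1 − r) + r

Read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]

A polymerase that evicts dCas9 but stalls counts as removal without read-through.

Finally, I will check that PAM-proximal read-through stays near zero, that bulk run-off agrees, and that the bridging guide removes the PAM-distal unzipping force dip in most traces.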